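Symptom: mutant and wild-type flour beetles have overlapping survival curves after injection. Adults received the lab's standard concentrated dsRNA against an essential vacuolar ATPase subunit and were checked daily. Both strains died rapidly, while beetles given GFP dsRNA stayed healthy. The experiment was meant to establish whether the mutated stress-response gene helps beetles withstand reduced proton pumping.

Likely cause: Silencing may be so severe that even an intact stress response cannot help, which makes the strains look alike.

Remedy: Weaken the knockdown before dismissing the gene. Inject wild type with tenfold serial dilutions of dsRNA at constant volume, and find two doses that shorten life clearly but modestly. Suitable amounts must be established for each target. Retest both strains at those doses alongside matched GFP controls, verifying comparable transcript loss. Apply a log-rank test and compare each strain's percentage loss of lifespan. If neither strain responds, raise the dose.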